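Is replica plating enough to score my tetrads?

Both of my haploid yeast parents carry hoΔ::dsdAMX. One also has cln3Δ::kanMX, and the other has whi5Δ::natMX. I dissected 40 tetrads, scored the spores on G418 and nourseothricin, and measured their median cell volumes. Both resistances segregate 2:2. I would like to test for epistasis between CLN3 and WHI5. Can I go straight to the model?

Yes. The cassette that might raise eyebrows is dsdAMX: when it segregates and you infer genotypes from D-serine growth, miscalls can slip past controls and ratios, so each spore needs molecular confirmation. But both your parents have it at the same locus. Every spore inherits it, and none of your groups depends on a D-serine call.

Your four classes are defined entirely by ordinary antibiotic selections. Use those scores, fit log cell volume against CLN3 genotype, WHI5 genotype and their product, and report the interaction with its confidence interval.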